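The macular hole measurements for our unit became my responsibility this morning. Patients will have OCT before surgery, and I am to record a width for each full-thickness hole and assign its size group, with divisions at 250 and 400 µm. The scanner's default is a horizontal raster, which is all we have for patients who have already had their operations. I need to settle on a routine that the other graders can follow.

Most people would scroll through the raster, stop at the biggest opening and put calipers across its neck. That was my first thought too, but it assumes the hole is round or widest from side to side. Holes are often oval, and the widest meridian is near horizontal only about one time in four. What I need is the neck in that meridian. A standard raster will leave me about 50 µm short on average, enough to put many borderline holes a group too low. More lines would only improve my centering.

For new patients, then, I will take about 24 radial sections, centered on the hole by hand, with a fixation target for the fellow eye. Decentered scans get rejected, since they can make holes look more oval. I'll switch to the 1:1 µm display, find the widest meridian, and measure its narrowest gap parallel to the pigment epithelium, staying off any operculum. Dividing the perpendicular gap by this one tells me the shape, with values near one meaning round.

The old readings are approximate lower bounds. For standard rasters I can add 45 to 50 µm, so anything within about 40 µm under a division more likely sits above it. Dense volumes probably need less, though I'll still flag their borderline holes. Single eyes vary a lot, so each entry gets its raw value, scan mode and probable group.

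That allowance has little evidence behind it. I'll scan new patients both ways, average radial minus horizontal, and look for a trend with size. I won't adjust radial readings, round holes, or values needed for horizontal protocols and trial comparisons. Nor can I claim better prediction of surgical outcomes.

Finally, we'll reread masked after several weeks and plot differences against means. Twice the standard deviation of the differences should be around 25 µm for experts, up to 60 for trainees, and 60 to 80 between graders. Even excellent agreement could hide a shared scan bias.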